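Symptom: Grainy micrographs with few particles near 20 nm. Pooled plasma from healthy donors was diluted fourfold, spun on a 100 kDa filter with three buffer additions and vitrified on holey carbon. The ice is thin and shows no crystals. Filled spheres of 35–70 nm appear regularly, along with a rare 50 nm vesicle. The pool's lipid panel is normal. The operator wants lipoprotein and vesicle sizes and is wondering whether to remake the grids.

Likely cause: This is how a good grid of ultrafiltered plasma looks. Immunoglobulins, fibrinogen and residual albumin stay above the filter and overlap in the image. Their texture hides LDL, although it far outnumbers the visible VLDL. Remaking the grids the same way will reproduce that texture.

Action: Pass the grids on their ice and discernible VLDL. Do not require vesicles in each field or distinct LDL. Record 18–25 nm features as putative, and state that measured sizes are biased upward. Set image numbers from pilot counts.

If VLDL and vesicles need sharper outlines, prepare fresh plasma on a 35 nm size exclusion column. This removes the protein but will not rescue LDL, which is depleted along with HDL. For LDL diameters, try a separate density ultracentrifugation or use NMR.

Confirmation: Add equal amounts of purified LDL to buffer and to the retentate, then image both identically. Poorer visibility in the retentate supports masking. The fraction missed is unknown, and greater dilution, thinner ice or higher magnification would each need testing.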